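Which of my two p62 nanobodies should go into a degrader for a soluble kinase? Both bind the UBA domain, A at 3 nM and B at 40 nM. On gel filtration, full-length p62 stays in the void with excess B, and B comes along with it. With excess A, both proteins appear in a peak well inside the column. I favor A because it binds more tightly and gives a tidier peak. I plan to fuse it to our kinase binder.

When a binder makes a polymeric protein elute later, the likely cause is loss of assembly, which can far outweigh the added mass. A UBA nanobody can do this to p62 with PB1 intact. That makes B your better starting point. Autophagic capture needs densely packed LC3-interacting motifs, and a soluble kinase cannot supply the clustering that A may remove.

First, titrate each nanobody to saturation, collecting from the void through free nanobody. Compare with wild-type p62 alone and assembly-defective K7A/D69A. Full-length p62 reappearing near the mutant supports disruption. Confirm by counting large particles in negative stain.

Then test both degraders on soluble, self-oligomerizing and mitochondrial mCherry-GFP reporters, using a targeting module that recognizes them. Score red-only puncta and protein loss, include a direct p62 fusion as the positive control, and verify dependence on p62 and ATG5.

A may clear only densely assembled cargo, and chemically multimerizing your kinase may not suffice. This expectation rests on one nanobody, with the required density unknown, so let the reporters decide.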